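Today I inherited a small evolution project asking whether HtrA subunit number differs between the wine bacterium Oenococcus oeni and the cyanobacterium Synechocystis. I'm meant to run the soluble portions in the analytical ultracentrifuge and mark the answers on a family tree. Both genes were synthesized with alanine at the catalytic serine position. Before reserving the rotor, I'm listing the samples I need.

I need four samples, because each protein must have its wild-type partner. Sharing a mutation doesn't make the comparison fair. Losing that serine can push a monomeric HtrA into a larger complex, and it might do so in only one homolog. I would then draw an evolutionary difference that we had manufactured. Denaturing away bound peptides wouldn't rescue the design, since the alanine might alter the protein directly.

So I'll order serine-containing versions with matching ends and tags, and try purifying them natively. Activity doesn't necessarily mean self-destruction. After confirming β-casein digestion, I'll spin each pair at matched concentrations without substrate, checking on gels that the chains are whole before and afterward. Only wild-type values go on the tree as firm assignments, and a homolog that won't stay intact gets a provisional mark.

I shouldn't reject an Oenococcus monomer as broken, either. Many Gram-negative HtrAs form trimers or larger complexes, but Gram-positive ectodomains can be solitary. Few have been examined, and the mutation effect is even less explored, so each pair has to answer for itself.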